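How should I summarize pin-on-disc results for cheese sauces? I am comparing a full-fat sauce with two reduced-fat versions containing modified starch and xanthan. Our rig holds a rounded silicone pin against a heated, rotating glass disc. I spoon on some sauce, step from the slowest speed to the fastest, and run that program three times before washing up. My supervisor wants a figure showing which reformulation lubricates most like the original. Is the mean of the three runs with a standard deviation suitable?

Those three runs are not replicates. The first acts on nearly intact sauce, and the others act on sauce that has already been sheared and kept warm. Friction can fall proportionally more in thickened reduced-fat products, so your mean could understate the differences. Throwing out run 1 as running-in could hide them almost entirely. One likely but unconfirmed reason is that weakly stabilized droplets form an oil film at once, whereas thickened sauces must break down first.

Here is what to do.

1. Treat every spoonful identically, for example with three rising logarithmic runs at 37 °C and 1 N, resting five minutes before each. Test several fresh spoonfuls from independently made batches.

2. Keep run 1, and average only runs with the same number. For run k at speed v, use mean μ_k(v) = Σ_j μ_jk(v)/N, where j counts the N spoonfuls of that sauce. Take the standard deviation over those spoonfuls as well.

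3. Make three panels, one per run, each showing all the sauces against log speed.

4. Judge similarity within each panel. Keep the slowest speeds, since reformulations may separate most at the boundary friction peak and barely at all near the minimum. Find those regions on your own curves, as they depend on the rig.

5. Calculate (μ₁ − μ₃)/μ₁ at the peak for every spoonful, and compare this fractional drop between sauces.

6. Use one pin per batch, cleaning it between spoonfuls. If friction starts high again with fresh sauce, permanent wear cannot account for the drop. Different drops for different sauces also point to sample change, although running-in may contribute. A drop seen only with a new pin suggests conditioning.

You can omit run 1 if it reflects conditioning alone, or pool the runs if they agree within replicate scatter for every sauce. Otherwise, show your supervisor all three panels. No run is established as the best stand-in for the mouth.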